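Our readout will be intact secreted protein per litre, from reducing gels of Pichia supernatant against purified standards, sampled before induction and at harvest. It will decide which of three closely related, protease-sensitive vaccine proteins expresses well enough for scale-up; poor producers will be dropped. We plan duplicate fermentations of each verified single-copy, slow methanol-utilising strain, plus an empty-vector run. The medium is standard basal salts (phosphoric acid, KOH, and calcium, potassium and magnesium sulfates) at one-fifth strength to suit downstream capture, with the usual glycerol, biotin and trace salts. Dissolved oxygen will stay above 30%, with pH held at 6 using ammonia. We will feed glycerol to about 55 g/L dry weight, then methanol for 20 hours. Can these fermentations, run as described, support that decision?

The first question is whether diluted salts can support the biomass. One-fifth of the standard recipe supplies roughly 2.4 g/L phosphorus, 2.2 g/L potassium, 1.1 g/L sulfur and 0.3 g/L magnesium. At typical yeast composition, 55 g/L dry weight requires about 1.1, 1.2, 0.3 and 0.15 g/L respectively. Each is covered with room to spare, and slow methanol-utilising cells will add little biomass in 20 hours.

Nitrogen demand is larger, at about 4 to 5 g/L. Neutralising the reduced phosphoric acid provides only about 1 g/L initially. Full-strength medium would start with about five times that, so dilution has removed most of the reserve. Ammonia additions will replace much of what is consumed, but they respond to acidity and guarantee no particular ammonium concentration. What matters is whether this narrow margin could make a good producer look poor.

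No calculation settles that. It has been observed experimentally that low-salt medium without extra ammonium can suffer sudden proteolysis, sometimes leaving no product at all, and that ammonium chloride can cure it. Nitrogen starvation is a plausible but unproven explanation, and the experience covers only a few related proteins.

These candidates are protease-sensitive, however, and the harvest is their only sample after induction. Protein that was secreted and then destroyed would be scored as never made, so a correctable fault in the medium could eliminate a useful strain. Sampling more often would reveal the loss without restoring the protein.

The fermentations cannot reliably support the decision as written. Each should contain 5 g/L ammonium chloride from the start, with ammonia still controlling pH and the harvest diafiltered if the added salt hinders capture. Gels of supernatant collected at intervals of a few hours should then confirm that a weak final band was not preceded by a stronger one.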